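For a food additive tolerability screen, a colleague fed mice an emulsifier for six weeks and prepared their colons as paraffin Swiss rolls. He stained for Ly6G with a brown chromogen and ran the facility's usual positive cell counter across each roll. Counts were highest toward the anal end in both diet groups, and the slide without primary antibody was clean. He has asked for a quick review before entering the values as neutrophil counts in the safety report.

Healthy absorptive cells of the distal mouse colon express Ly6G, whereas proximal epithelium has little or none. His gradient could therefore reflect normal anatomy. A clean no-primary slide does not settle the matter, because the antibody would be binding its true target.

He should look for continuous brown rows along the surface and crypts, which suggest colonocytes. The protein evidence comes from frozen sections, so he needs to check his paraffin protocol and clone on healthy proximal, healthy distal and inflamed tissue.

For the report, he should stain adjacent sections for neutrophil elastase, E-cadherin and DAPI, and analyse a fixed interval from the anus. After classifying epithelium, he should count elastase-positive cells that lack E-cadherin, verify ring-shaped or lobed nuclei in a sample, and score intraepithelial cells and crypt abscesses manually. Each animal's result is its total divided by the length of muscularis mucosae examined. Healthy controls should have almost none.

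If restaining is impossible, he should rerun the counter on lamina propria and submucosa only and state that restriction.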